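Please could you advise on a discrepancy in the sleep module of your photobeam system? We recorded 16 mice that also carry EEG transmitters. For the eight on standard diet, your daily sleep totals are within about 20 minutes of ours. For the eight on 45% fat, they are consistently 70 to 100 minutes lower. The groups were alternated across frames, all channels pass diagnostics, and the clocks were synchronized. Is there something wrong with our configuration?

Your configuration is probably fine. Photobeam systems infer sleep from immobility, commonly 40 seconds without a beam break. That works well in lean mice but can miss the extra sleep of diet-induced obese mice, which fits your pattern. Use your EEG for sleep in both groups and report the beam counts as locomotor activity, because an error this large could erase a real diet effect.

The reason for the undercount is uncertain, but there are three causes worth checking:

- A larger body may be resting at the edge of a beam, so that breathing or small posture shifts reset the immobility timer. Look for repeated breaks on one beam during EEG sleep. If your software allows it, rescore using only ambulatory counts, or adjust the beam height a few millimeters at a time.
- Obese mice often have more fragmented sleep, and short bouts can fall below the threshold. See whether the missed sleep is mostly in bouts under 40 seconds, but do not expect a cutoff of 20, 30 or 50 seconds to restore the group difference.
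- Less likely, the EEG analysis may be overcalling sleep, particularly if it is automated and the EMG signal is weaker in the obese mice. Hand-score some disputed epochs and adjust the thresholds for each animal if needed.

The quickest way to separate these is to overlay the raw beam breaks on the hypnograms of two high-fat mice and one control for a few hours of each phase, since much of the extra sleep falls in the dark. Examine the periods where EEG says sleep and the beams say wake, with video if you have it.

Tune any change on half of each diet group and test it on the other half, comparing epochs as well as daily totals, since ignoring fine movements can turn grooming or feeding into apparent sleep. If you saved the raw beam data, you may not need to record again. Adopt a change only if the mean error (beam sleep minus EEG sleep) differs between diets by much less than the effect you expect, in both phases.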